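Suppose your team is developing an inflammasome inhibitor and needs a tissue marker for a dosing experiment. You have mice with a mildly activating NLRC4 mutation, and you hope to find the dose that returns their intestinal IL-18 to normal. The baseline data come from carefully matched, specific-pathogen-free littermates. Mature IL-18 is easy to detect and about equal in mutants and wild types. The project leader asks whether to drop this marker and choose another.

Before you answer, ask why the healthy controls have so much IL-18. Their gut microbes induce it, and they do the same in the mutants. That can bury the very excess your drug is meant to correct. Matching littermates gives you equal backgrounds, but equally high ones. Take the microbes away and the wild-type signal nearly disappears, while the mutation may keep producing mature cytokine. So judge the marker only after a germ-free comparison.

Start by measuring serum IL-18 in the present colony, because blood can reveal a difference and justify the expense. Next, have a gnotobiotic facility put heterozygous embryos into germ-free foster mothers. Intercross the offspring for homozygous and wild-type littermates, and budget several months. Keep them in isolators until harvest, checking sterility by culture and 16S PCR.

Now build four groups: each genotype germ-free, and each with its usual flora. Match age and sex, and choose numbers from pilot variance. You need the colonized pair because some mutations require microbial ligands.

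Collect serum, then flush, weigh and snap-freeze whole ileum and colon. Isolated epithelium may show you only precursor. Assay everything together, normalize to weight or protein, and blot one mouse per lane. The precursor runs at 24 kilodaltons, and you need a stronger band at 18 to claim more maturation.

For each segment, calculate mutant minus wild type under each housing condition. Subtract the colonized difference from the germ-free difference. That interaction is your test of masking.

Could you just stimulate the mice instead? Don't count on it, since both genotypes may rise together. And because this approach rests on a single line, confirm the fall in your own wild types. If a gap opens, you have a candidate marker for dosing under germ-free conditions. You still haven't established caspase-1 dependence, the source cells, or disease.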